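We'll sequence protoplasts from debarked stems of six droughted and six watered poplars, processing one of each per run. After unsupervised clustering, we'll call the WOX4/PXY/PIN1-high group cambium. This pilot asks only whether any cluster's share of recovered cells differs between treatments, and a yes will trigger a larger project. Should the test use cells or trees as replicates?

Batch effects are the usual worry, but each of your runs contains both treatments.

A subtler issue is that one name rests on a few markers, which an unrelated population can share, and so be credited with the wrong role. Debarking removes most cambial initials, and rays can then rank highest for those genes, making an endpoint look like an origin. Not every lab finds this, so anyone claiming a developmental direction should check against microdissected ray, vessel and fiber transcriptomes.

Your group may well be rays, but your answer uses neither its name nor its ancestry. Renaming it would move no cell between clusters and change no proportion. Go ahead with trees as replicates. Calculate each cluster's share per tree, compare treatments with run as a blocking factor, and correct for the number of clusters tested.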